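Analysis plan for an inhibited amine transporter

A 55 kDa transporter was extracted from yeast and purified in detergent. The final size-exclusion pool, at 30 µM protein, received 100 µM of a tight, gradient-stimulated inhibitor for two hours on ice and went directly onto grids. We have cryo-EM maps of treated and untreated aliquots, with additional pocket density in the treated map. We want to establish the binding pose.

Fit the inhibitor into the additional density and refine it as usual. Unexpectedly empty sites are a concern when drug is supplied only during extraction and followed by drug-free columns, even if a size shift suggests binding. Here, excess inhibitor was added to purified protein and remained until freezing, so no further dosing is needed. The lack of a gradient does not preclude binding.

Because occupancy in detergent varies across laboratories, routine validation will include comparison with the untreated map. We will then check ligand geometry and half-map agreement and report the contacts.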